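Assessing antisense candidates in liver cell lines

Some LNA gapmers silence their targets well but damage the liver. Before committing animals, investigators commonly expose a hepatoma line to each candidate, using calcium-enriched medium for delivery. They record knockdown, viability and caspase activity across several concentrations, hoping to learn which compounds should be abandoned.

The sugar in the medium strongly affects the answer. With glucose available, glycolysis sustains cells whose mitochondria are injured, and a well-delivered hepatotoxic gapmer can appear nearly harmless. Galactose forces reliance on oxidative phosphorylation, bringing out cell death and caspase activation. Therefore, treat for two to five days in glucose-free DMEM supplemented with 10 mM galactose, 10% FBS and 9 mM CaCl₂, and express results relative to untreated cells in that medium. Predictive accuracy remains unestablished, so calibrate with oligos whose effects in animals are known.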